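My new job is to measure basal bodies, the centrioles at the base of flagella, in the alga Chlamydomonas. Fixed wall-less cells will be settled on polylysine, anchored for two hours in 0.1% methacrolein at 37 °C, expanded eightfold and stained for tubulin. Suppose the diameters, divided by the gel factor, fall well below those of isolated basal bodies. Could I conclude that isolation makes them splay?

I'd be trusting a preparation run at one heavy dose, with no idea where its response peaks. Plenty of processes improve with input and then decline. The oral bacterium Porphyromonas gingivalis seems to leave less biofilm on plastic when seeded more heavily, though the reason is unknown.

My heavy dose is two hours of anchoring. If that keeps basal bodies from swelling with the gel, my in-cell values will be too small, and I'll blame isolation for a difference I created. I couldn't draw the conclusion yet.

For centrioles in cultured cells, this treatment is optimal at just 7–10 minutes. They end up about 15% narrower after 20 minutes and a third narrower after three hours, probably because they're overfixed. In algae that remains a suspicion. I'll compare 3, 7, 10 and 20 minutes with the two hours, washing promptly and measuring about 20 end-on rings each. Over-anchoring should show as wider rings at some shorter time. I'll adopt the time at which expansion, judged against electron tomography of intact cells, matches the gel's.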